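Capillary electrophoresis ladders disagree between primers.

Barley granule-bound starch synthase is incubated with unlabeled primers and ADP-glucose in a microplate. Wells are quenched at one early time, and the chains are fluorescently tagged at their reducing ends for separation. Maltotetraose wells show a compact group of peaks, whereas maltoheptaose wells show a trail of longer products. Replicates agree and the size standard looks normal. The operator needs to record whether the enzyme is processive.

The likely cause is a change in enzyme behavior with chain length. Short chains look distributive, while at about eight units (DP8) activity roughly triples and elongation appears processive. An early maltotetraose sample misses this change. Maltoheptaose sits just below it, so rapid reuse of its products can also create a trail.

To resolve the disagreement, redesign the plate.

1. Add DP8 or longer beside the short primer. Stagger the quenches from a few percent conversion up to donor depletion, letting the short primer's products pass DP7.

2. Determine relative initial rates, k, for all available lengths at one subsaturating molarity.

3. Convert migration-corrected peak areas into mole fractions, c, since each chain carries one tag.

4. Calculate distributive ladders from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Match both primers by glucose incorporated, and test different rates beyond the longest standard.

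5. For the long primer, extrapolate the proportion of products extended more than once to zero conversion.

Record apparent processivity for that length if the tail exceeds the model and the intercept is positive. Give short primers their own entry, and note that ladders provide only indirect evidence of retention.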